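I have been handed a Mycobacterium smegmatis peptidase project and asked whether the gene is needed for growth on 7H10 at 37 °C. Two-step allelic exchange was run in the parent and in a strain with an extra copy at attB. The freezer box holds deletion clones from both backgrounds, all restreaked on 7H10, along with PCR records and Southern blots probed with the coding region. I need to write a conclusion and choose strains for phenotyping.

Does my conclusion rest on a mutant that nobody could isolate? It would if deletions had appeared only with the extra copy. Allelic exchange can miss a viable null, so I would then try replacing that copy with an empty vector before calling the gene essential.

Here, though, the parent gave deletions too. Those clones have no intact copy and grow when restreaked, so a swap would add nothing. I will report the gene as dispensable on 7H10 at 37 °C and run growth curves on the parent, the null and the complemented deletion.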